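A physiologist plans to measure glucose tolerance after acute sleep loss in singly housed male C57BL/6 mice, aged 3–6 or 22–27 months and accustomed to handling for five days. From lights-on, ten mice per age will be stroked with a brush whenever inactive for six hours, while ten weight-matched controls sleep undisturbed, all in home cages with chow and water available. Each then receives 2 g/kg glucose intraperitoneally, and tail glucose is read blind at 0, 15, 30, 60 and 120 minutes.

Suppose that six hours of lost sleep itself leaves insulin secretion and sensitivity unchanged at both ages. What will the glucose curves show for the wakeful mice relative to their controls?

The curves will probably differ even though sleep loss itself does nothing, with the wakeful mice most likely starting at a higher glucose level.

The groups will reach the injection in different feeding states. Controls sleep through much of the early light phase and eat little, whereas mice kept awake beside chow can keep eating. The amounts matter: a 30 g mouse receives 60 mg of glucose, while just 0.2 g of extra chow supplies roughly 100 mg of carbohydrate. Weight matching and blind reading do not remove this difference.

Continuing absorption from the gut tends to raise the curve, but a recent meal also primes insulin release and glucose disposal, so the size and direction of the change after injection are less predictable. Any stress from brushing could add to the rise. If young and old mice eat differently, an apparent age effect could emerge too.

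Chow should be removed from both groups at lights-on, leaving water, so that all mice are tested after the same six-hour fast.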